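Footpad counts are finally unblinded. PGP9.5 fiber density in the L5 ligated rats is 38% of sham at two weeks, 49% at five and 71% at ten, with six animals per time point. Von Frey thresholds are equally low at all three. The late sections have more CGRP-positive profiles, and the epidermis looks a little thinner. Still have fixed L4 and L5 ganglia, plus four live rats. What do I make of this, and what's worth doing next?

The skin is reinnervating while hypersensitivity persists, so density alone doesn't explain the behavior, though von Frey may be at its floor. The fibers could be L4 sprouts or L5 axons regenerating past the ligature, which can reach the paw in three to four weeks. CGRP can't distinguish them. Count crossings per millimeter so thinning doesn't skew density.

Stain both ganglia for ATF3, GAP43 and CGRP for supporting evidence, but use the live rats to establish origin. At ten weeks or later, inject tracer into the footpad, then collect L4, L5 and the ligation site about ten days afterward. Labeled L5 neurons plus axons bridging the injury indicate regeneration, while labeling confined to L4 favors sprouting. If L5 labels, recut it in the next cohort to test its contribution to hypersensitivity. Recutting can also silence spontaneous L5 firing, so relief wouldn't prove that the new skin endings drive withdrawal.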